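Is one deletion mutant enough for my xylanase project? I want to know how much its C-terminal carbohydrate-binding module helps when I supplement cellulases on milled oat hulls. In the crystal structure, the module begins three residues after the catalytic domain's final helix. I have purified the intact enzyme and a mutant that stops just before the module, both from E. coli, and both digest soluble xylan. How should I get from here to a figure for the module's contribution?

Yes, your two proteins are enough.

A single deletion can mislead when it leaves a long, glycosylated linker hanging from the enzyme. That remnant can make the mutant worse on biomass than the bare domain, so the module gets too much credit. In that case you would make two truncations, with and without the linker. Findings differ between laboratories, so anyone with such a linker should check by comparing the two.

Your module starts only three residues beyond the last helix, so there is no such segment to leave behind. Your mutant already is the bare domain, with about the margin you would choose deliberately. Keep those residues, since trimming closer could cost stability and would provide no useful control.

Go ahead with the ordinary comparison.

1. Determine both melting temperatures and choose a hydrolysis temperature comfortably under the lower one. If the mutant does not last through the incubation, extend its end slightly.
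2. Measure activity per mole on isolated xylan and on hulls. Load by moles, because equal masses or equal activity units can contain different numbers of molecules.
3. Hold the cellulase mixture constant and add each xylanase over a dose span of a hundredfold or more. Include replicates, a cellulase-only control and plenty of low doses.
4. At one fixed time, read off the dose of each protein that releases the same amount of glucose.
5. Calculate benefit = dose of mutant / dose of intact enzyme. A value above one means that the module saves enzyme.
6. Repeat the calculation at several glucose targets and attach error estimates. Be cautious near the plateau, where a small yield difference becomes a large dose ratio.

Report that ratio as the module's contribution, together with the solids content and conversion. The advantage may be smaller in a thicker slurry, so use the consistency you care about.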